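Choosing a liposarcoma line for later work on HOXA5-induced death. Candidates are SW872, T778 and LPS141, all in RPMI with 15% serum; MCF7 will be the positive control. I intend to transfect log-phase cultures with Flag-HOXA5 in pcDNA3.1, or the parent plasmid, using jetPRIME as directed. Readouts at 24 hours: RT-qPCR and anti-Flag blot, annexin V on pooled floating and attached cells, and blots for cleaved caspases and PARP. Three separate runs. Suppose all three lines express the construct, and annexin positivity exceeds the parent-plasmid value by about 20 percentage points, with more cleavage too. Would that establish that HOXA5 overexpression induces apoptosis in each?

jetPRIME packages DNA into cationic polymer complexes that cells take up by endocytosis. Both the polymer and the foreign DNA can stress cells, so some death is usual after any transfection. Annexin V detects exposed phosphatidylserine, and pooling floating with attached cells keeps the dying ones in the count. Necrotic cells can also bind annexin, but cleaved caspases and PARP identify the death as apoptotic.

Could the transfection itself explain the result? It would have to be much more toxic in the HOXA5 wells than in the control wells. The parent-plasmid cultures receive the same reagent and backbone under the same protocol, so with equal DNA amounts that toxicity is already in the baseline. The insert adds less than 1 kb to a vector of roughly 5.4 kb, which barely changes the complexes. Ordinary differences between plasmid preparations are an unlikely source of 20 extra percentage points.

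So yes, if the increase holds across the three runs, it establishes that HOXA5 overexpression induces apoptosis in SW872, T778 and LPS141 under these conditions. RT-qPCR and the Flag blot confirm expression, and annexin and cleavage give two separate lines of evidence for apoptosis. Report each line against its own parent-plasmid control, with MCF7 confirming that the assay worked. All three would be suitable for the later work, so choose the one with the most consistent transfection and lowest background death.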